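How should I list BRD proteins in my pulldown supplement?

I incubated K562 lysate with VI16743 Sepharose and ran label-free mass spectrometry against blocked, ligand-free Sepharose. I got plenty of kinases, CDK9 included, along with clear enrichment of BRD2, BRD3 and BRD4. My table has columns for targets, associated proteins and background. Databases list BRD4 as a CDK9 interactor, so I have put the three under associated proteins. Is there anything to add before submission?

Best answer: Move all three to targets, marked "putative direct binder, probably through its bromodomains; indirect capture not excluded." Chemically varied kinase inhibitors, VI16743 included, enrich this family together, and bromodomain pockets can bind ligands with no obvious acetyl-lysine mimic. Finding CDK9 tells you little because broad-spectrum beads collect it anyway. Moreover, BRD2 and BRD3 lack the tail that links BRD4 to CDK9.

For your ligand, only enrichment supports this so far. Check by titrating a BET bromodomain inhibitor and, separately, a selective CDK9 inhibitor. Direct binders should leave with the first and stay when the second removes CDK9.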